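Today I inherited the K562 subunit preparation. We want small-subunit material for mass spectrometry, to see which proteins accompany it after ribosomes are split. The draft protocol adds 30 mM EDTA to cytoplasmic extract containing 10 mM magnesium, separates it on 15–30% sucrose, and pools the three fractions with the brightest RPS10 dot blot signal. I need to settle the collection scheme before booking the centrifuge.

That pooling rule would probably have me submit soluble cytoplasm. RPS10 seems to come off human small subunits more or less completely at this EDTA concentration, so the brightest dots should lie at the top, where there is no 18S peak. RPLP0 cannot reliably define the large subunit either, because a share of it also detaches.

I will choose the pool by RNA instead, taking fractions rich in intact 18S and poor in 28S. I will run untreated extract in parallel and check that EDTA has eliminated the polysome and 80S peaks. I cannot borrow fraction numbers from that control, as the loosened subunits will sediment more slowly.

Before pooling, I will reserve some of every fraction, loading zone included, for a western beside input. Support for the RPS10 behavior is thin, and finding full-length protein above the 18S peak would confirm release in our hands. Any antibody used for future pooling must first match the 18S profile. I should also tell the group that proteins absent from our final pool may still bind native subunits.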